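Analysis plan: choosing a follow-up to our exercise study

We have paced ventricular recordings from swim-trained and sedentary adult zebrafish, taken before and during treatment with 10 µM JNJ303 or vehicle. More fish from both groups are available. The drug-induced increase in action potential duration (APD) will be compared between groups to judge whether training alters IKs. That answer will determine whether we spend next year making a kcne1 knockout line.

The knockout decision requires a drug response that actually reflects IKs. JNJ303 is over a thousand times weaker on zebrafish Kv7.1/KCNE1 than on the human channel, with an IC50 above 100 µM. Its prolongation at 10 µM is probably off-target, so even a clear group difference could send us after the wrong gene. We will establish attribution first, giving priority to steps 2 and 4.

1. We will average about ten beats to obtain APD at 25, 50, 80 and 90% repolarization, at baseline and at 10, 20 and 30 minutes. Vehicle hearts at matching times will account for drift.
2. We will estimate phase 3 in each heart as APD80 − APD25, in milliseconds. IKs inhibition should increase it. A longer APD25 with no change in phase 3 will point toward a different target.
3. We will calculate APD25/APD80, which should decrease as the waveform becomes more triangular. IKr inhibition also does this, so shape will not settle the matter.
4. New hearts will receive the IKr blocker E4031 at 10 µM for 30 minutes. After confirming a stable baseline, we will add the test drug in its continued presence. Percentage prolongation from that baseline should exceed the response to the test drug alone. We will run JNJ303 and, separately, 100 µM chromanol 293B, which does block zebrafish channels.
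5. We will verify each drug's potency by voltage clamp in oocytes expressing zebrafish Kv7.1 with and without zebrafish KCNE1, because the native channel may mostly lack KCNE1.

Only a drug that satisfies the waveform, reserve and channel criteria will be used to compare IKs between groups. We expect JNJ303 to fail them. Chromanol's effect may be only around a tenth of APD80, and that estimate is thinly supported, so our own control variability will set the sample size. A JNJ303 difference alone will neither implicate KCNE1 nor justify the knockout.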